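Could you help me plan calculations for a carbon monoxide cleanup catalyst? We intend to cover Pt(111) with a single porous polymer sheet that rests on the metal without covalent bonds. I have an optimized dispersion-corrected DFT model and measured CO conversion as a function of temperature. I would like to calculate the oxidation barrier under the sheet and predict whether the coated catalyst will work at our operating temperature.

Check whether that prediction depends on how the sheet is allowed to move. In calculations of water formation under bilayer silica on ruthenium, lateral pinning raises one barrier by roughly 0.7 eV while easing escape. For your polymer this is a risk, with unknown size and direction.

Run nudged elastic bands for CO + O, any other likely slow or bulky step, CO and oxygen entry, and carbon dioxide escape. Do each with the sheet fully relaxed, then with all its atoms fixed in x and y at the optimized unreacted geometry and free in z.

Use each entry path's summit as the adsorption and desorption transition state, and derive an effective escape constant. Predict conversion from both sets, checking for trapped product. Barriers alone won't settle this, because a strongly shifted step may not control conversion. When testing against your measurements, scale forward and reverse constants together.

Should the curves differ, fix only the sheet's lateral center of mass. A remaining shift suggests position, so sample others, while a lost shift suggests imposed stiffness.

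If conversion barely moves, keep one treatment and give the barrier spread. If your verdict on the catalyst changes, complete and report both.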